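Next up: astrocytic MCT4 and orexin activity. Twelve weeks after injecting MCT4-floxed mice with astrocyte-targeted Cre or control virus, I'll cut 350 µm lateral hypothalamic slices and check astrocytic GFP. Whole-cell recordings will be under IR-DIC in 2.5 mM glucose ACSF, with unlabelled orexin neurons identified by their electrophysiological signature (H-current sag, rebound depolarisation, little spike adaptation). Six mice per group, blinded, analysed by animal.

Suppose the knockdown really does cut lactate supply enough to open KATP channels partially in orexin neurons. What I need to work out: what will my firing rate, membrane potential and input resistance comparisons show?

Opening KATP channels adds a potassium conductance, which pulls the membrane towards the potassium reversal potential and makes it leakier. Orexin neurons normally sit near threshold, so a few millivolts can slow them considerably. The question is whether your recordings will preserve that effect.

One concern is including neighbouring MCH neurons, which are typically hyperpolarised and quiet and could mimic your phenotype. They would have to make up a substantially larger share of the knockdown sample: roughly a third, against none in controls, to cut mean firing by a third. That is unlikely with your combined criteria, because MCH cells generally lack the sag and rebound and adapt strongly. Conversely, a large KATP shunt could blunt the signature and make you reject affected orexin cells, but partial opening should leave it recognisable. Test from a common potential with steps reaching comparable voltages, and never require spontaneous firing for inclusion. Biocytin with orexin staining can settle ambiguous cells.

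The other concern is that pipette ATP could close the channels as the cell dialyses. That may shrink the difference, but abolishing it would require the pipette to override local ATP and ADP turnover throughout the cell, including the dendrites. This is less likely early in a recording, so use the same modest ATP concentration in both groups and measure at a fixed time soon after break-in.

You should see lower spontaneous firing, a more negative membrane potential and lower input resistance in the Cre group, with some cells possibly silent. Keep those as zeros in the animal means. Firing will probably show the clearest change, while resistance may shift more modestly and should be compared at the same voltage. Tolbutamide should depolarise knockdown cells and raise their firing and resistance more than in controls, tying the difference to KATP.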